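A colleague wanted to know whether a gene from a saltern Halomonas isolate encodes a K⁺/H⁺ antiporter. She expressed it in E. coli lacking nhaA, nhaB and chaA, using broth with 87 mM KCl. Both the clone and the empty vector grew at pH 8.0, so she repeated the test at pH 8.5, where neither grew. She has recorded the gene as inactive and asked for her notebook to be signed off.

The gene may still be active. Added potassium helps the host tolerate pH 8.0, and compensating with pH 8.5 can stop true positives from growing. She should repeat the test without added KCl, buffered at pH 8.0 with 100 mM HEPES–Tris, and read OD600 after 24 hours at 37 °C. Tryptone and yeast extract supply the potassium. A known K⁺/H⁺ antiporter must grow while empty-vector and Na⁺(Li⁺)-only controls fail, and all must grow at pH 7.0. These conditions have limited support, so she should recheck a negative with 87 mM KCl.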